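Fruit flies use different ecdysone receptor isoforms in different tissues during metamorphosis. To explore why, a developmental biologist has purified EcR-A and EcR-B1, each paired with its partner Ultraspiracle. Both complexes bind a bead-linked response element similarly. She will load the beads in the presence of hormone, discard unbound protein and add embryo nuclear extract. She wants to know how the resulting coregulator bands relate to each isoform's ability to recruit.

A band reflects background plus whatever the retained receptor holds. At input x, write S(x) = B + R(x) × q(x), where B is the no-receptor signal, R is receptor left after washing, and q is recruitment per retained receptor.

Equal loading would be sufficient if q were independent of dose. However, coactivator supply is finite, and receptor shed during incubation could compete for it. Crowding could also interfere. If q falls proportionally faster than R rises, S declines, even with DNA sites vacant. Because q depends on the isoform, similar DNA binders can peak several-fold apart. These mechanisms are unproven, and fly receptors may show no decline, so S must be measured.

Hold all other conditions at their final settings and perform complete pulldowns from 0.06 to 4 µg in doublings, including zero. Follow an established coactivator of both isoforms, alongside a receptor-independent loading control. For each isoform, take the smallest x that nearly maximizes S − B, extending the range if an extreme is best. Verify it with a second coactivator.

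Compare those inputs on one gel using three independent pulldowns, measuring R through a shared epitope. Report S and q = (S − B) / R. Since q depends on dose, test differences at nearby inputs and in cells.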